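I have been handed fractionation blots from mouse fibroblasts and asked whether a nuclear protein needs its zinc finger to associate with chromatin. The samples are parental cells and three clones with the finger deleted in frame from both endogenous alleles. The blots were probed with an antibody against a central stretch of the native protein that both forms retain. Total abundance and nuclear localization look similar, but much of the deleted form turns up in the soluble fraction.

The standard approach is to compare the chromatin-bound share of each form, and its weak point is that it credits the whole difference to the deletion. That can fail when both forms are followed through a fusion such as GFP. The intact protein may tolerate GFP sitting over a minor binding surface, while the deleted form has nothing else to hold on with. In that case I would want the fusion moved to the opposite end, or left off.

Does that apply to these samples? The antibody detects the native protein, and the only edit is the deletion. Neither form carries a tag, so I have no tag interference to control for and no reason to request new lines.

I will therefore quantify as usual. After checking the histone and soluble markers and correcting for the proportion of each fraction loaded, I will calculate chromatin signal divided by chromatin plus soluble signal. Then I will compare each clone with the parental cells. If some binding remains, I will write that the finger contributes. If it falls to background, I will call the finger required under these extraction conditions.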